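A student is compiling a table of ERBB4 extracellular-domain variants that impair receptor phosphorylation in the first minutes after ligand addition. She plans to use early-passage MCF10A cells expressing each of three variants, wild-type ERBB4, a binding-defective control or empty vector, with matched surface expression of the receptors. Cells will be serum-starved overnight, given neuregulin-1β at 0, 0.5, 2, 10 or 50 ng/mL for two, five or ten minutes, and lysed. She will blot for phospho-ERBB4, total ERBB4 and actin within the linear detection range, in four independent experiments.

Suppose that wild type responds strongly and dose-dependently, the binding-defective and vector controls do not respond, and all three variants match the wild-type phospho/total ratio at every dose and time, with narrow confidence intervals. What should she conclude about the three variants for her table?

A negative result is informative when the assay could have revealed a defect, so we should consider how an impaired variant might look normal here.

Neuregulin also binds ERBB3, which MCF10A cells express and which signals with their ERBB2. Could phosphorylation of those receptors be mistaken for phospho-ERBB4 on the blot? If so, the empty-vector cells should respond, and they do not. Could those activated receptors phosphorylate ERBB4 regardless of whether it binds ligand? The binding-defective control should then respond, and it does not either. The signal therefore depends on introduced ERBB4 that can bind neuregulin.

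Next, abundant ligand can conceal weak binding, and a late measurement can conceal slow activation. However, her doses span a hundredfold range, wild type responds in a graded way, and sampling begins at two minutes. A meaningful loss of sensitivity or speed should separate the curves somewhere. Matched surface expression excludes extra receptor compensating for weaker function, and linear detection excludes saturated bands hiding a difference. Finally, narrow confidence intervals from four experiments mean that the agreement limits how large any missed defect could be.

Endogenous ERBB2 can also partner with ligand-bound ERBB4, so the signal may come from a mixture of receptor pairs. That would matter for a claim specifically about ERBB4 homodimers. Her table asks whether the receptor becomes phosphorylated promptly after ligand addition, and pairing with ERBB2 is one normal way for that to happen. Likewise, possible effects on later trafficking or cell growth lie outside the property she is tabulating.

She can therefore take the result at face value, with good confidence. She should list all three variants as showing no detectable impairment of early ERBB4 phosphorylation in MCF10A cells, at 0.5 to 50 ng/mL neuregulin-1β over two to ten minutes. No further experiment is needed for that entry.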